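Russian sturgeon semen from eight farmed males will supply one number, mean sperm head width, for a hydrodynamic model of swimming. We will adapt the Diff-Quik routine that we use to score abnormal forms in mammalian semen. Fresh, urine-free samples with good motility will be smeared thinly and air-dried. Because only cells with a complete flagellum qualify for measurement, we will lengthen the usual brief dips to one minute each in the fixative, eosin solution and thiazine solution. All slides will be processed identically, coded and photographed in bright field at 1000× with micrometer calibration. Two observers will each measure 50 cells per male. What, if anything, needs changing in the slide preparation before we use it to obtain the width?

Let's see what this number has to mean. The model needs the width of a hydrated, swimming head, whereas your routine was built to show whether a cell looks abnormal. It can do that job well even if every head changes size.

The samples themselves seem fine, since fresh, motile, urine-free semen should not have been prematurely activated or swollen. Requiring a complete flagellum might select cells slightly, but intact swimmers are the population you want. Calibration takes care of scale, and 100 measurements per male should make counting noise small beside differences between males.

Now, the longer dips. They should help you see the tail, though heavier staining could shift the apparent edge of the head. We could shorten them again, but by then the cell has already been dried onto glass. As the smear dries, salts concentrate, water leaves, and the head may shrink or flatten and spread. The alcohol fixative and aqueous stains then dehydrate and rewet it. I can't tell you the net direction, and mammalian experience won't supply it for a slender sturgeon head. With a width of only a micrometre or so, a change of 0.2 µm would be something like 15–20%.

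Would you notice? If the preparation preserved width, you'd get tidy heads, consistent slides and two observers in agreement. If it narrowed every head by a fifth, you'd get the same. Identical processing and coding protect comparisons, but a shared bias goes straight into an absolute mean.

So I'd replace the dried Diff-Quik smears for this measurement. Use unstained wet mounts of fresh sperm, kept immotile in their own seminal plasma, and image them with high-aperture phase contrast or DIC, which also shows the flagellum. Check a subset just after activation in the water you are modelling, in case the heads swell, and keep your calibration, coding and two observers.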